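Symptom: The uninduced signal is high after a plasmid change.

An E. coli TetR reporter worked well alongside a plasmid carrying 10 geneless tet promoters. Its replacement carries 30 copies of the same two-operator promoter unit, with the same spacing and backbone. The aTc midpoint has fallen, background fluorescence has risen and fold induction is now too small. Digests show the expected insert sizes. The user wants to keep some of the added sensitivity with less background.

The usual first move is to shorten the array, and that is correct here. Going from 20 to 60 operators per plasmid draws more TetR away from the reporter, which accounts for all three changes.

Operator count becomes an unreliable guide when a redesign also strips away the promoters, because bare, spaced operators capture TetR more effectively. These plasmids share an identical repeat unit, so their counts can be compared directly.

Build intermediate arrays with 15, 20 and 25 promoters. Titrate them alongside both existing plasmids and the empty backbone, including a sample without aTc. Fit each response and plot midpoint, leak and fold induction against sites per cell, calculated as promoter repeats × 2 × plasmid copy number. Leave out the midpoint for any nearly flat curve.

Select the shortest array that gives the sensitivity you need, and confirm that its background is acceptable. Maintain it in a recA-deficient host, repeat the digest after passaging and check the spread of single-cell fluorescence before returning it to routine use.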